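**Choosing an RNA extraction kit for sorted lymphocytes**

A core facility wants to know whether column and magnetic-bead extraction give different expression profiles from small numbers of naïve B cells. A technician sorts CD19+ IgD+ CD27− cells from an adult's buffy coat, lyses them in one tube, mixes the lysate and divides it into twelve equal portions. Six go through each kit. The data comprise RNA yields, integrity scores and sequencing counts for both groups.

The standard approach is to accept the sort and compare groups directly. Its weakness emerges when groups come from different people, whose naïve gates may conceal different amounts of memory cells. Under computational CITE-seq gating, these can make up some three-tenths of the population and vary with disease. Fluorescence-sorted fractions seem much less affected, for reasons still unclear. Since repeating the stain cannot establish identity, donor comparisons call for receptor mutation counts.

In this example, all twelve portions come from one mixed lysate. Any memory cells contributed equally to each, so they cannot create a difference between kits. The direct comparison is correct.

Compare mean yield and integrity with confidence intervals, count detected genes at matched sequencing depth, and test expression with kit as the factor. Treat the portions as technical replicates. Supplementary CD20, CD21 and CD24 gates, supported only by computation, would reduce the input without improving this comparison.

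Published purity estimates are not consistent and may not apply locally. A facility moving on to patient comparisons should examine receptors from its own sorts then.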